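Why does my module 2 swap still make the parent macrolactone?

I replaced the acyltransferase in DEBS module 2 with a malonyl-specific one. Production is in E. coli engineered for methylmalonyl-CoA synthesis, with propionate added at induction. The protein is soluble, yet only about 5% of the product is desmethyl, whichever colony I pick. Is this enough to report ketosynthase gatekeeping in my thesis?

Mixtures like yours arise when two substrates compete at very unequal concentrations. Propionate drives methylmalonyl-CoA up, while malonyl-CoA dwindles in stationary phase, so even a malonyl-selective module can mostly make parent. You therefore haven't shown gatekeeping. Express MatC for malonate uptake and MatB for its activation, then feed malonate and propionate at 20 mM each. Compare absolute titres against cultures missing the genes, the malonate or both. The balance can tip more than a hundredfold, although that isn't established for every domain. Revisit gatekeeping if LC-MS shows that malonyl-CoA rose and parent still dominates.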